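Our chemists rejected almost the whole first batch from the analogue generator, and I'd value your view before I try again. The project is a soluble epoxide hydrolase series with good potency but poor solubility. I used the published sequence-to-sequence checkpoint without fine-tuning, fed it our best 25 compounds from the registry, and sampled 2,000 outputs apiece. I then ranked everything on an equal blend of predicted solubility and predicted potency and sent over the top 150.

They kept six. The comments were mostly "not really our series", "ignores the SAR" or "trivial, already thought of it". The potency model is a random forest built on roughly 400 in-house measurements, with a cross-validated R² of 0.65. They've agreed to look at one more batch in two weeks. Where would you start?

I'd start by constraining generation to your series. The published checkpoint knows general medicinal chemistry changes but nothing of your SAR, which fits all three complaints. Spend half an hour with the chemists on the six keepers and twenty rejects, agreeing what must stay and which positions can vary. If yours is a urea or amide series, preserve that group, since it binds the catalytic aspartate and tyrosines, and add polarity at the periphery.

Turn those rules into substructure filters and apply them to your whole existing output. If plenty of good compounds survive below the top 150, ranking was the main problem and rescoring may be enough. If few do, check whether the checkpoint was trained on randomised, aligned SMILES pairs. Such models seem to keep the string's start and edit later atoms, and registry SMILES often start in a substituent. In that case, write the seeds core first and force that prefix if possible, leaving the agreed positions open. Check on a few seeds that more outputs pass your filters.

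If that fails, or it was trained only on canonical SMILES, use a scaffold decorator with the core fixed. Alternatively, when core changes are welcome, fine-tune on close pairs from your 400 compounds, favouring those that improve solubility and retain potency. Use a low learning rate and stop early against held-out compounds to limit memorisation.

I'd change the ranking either way. An equal blend lets solubility compensate for lost potency, and a random forest tends to give unfamiliar molecules middling predictions even when they're inactive. Your R² may also be optimistic if the folds were random, so check it on your newest compounds. Require reasonable similarity to the training set and predicted potency within about threefold to tenfold of the parent, then rank on solubility. Check that model against your own measurements too, because it may miss crystal packing effects.

For the trivial suggestions, remove anything registered or already on the chemists' idea list, and cap simple methyl and halogen swaps. Add the six keepers and your more soluble actives to the seeds.

Show one chemist twenty examples at the end of the first week, then send 30 to 40 diverse, makeable compounds, each beside its parent with a short rationale. If that preview goes badly, enumerate from available building blocks at the agreed positions, which still fits your deadline.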